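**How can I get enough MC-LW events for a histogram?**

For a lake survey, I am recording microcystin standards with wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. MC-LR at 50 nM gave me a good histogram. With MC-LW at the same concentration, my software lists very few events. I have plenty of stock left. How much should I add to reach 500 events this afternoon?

**Best answer:** You probably need less. Aerolysin takes up MC-LW easily and hangs on to it, and your software counts little while the pore is full. Even 50 nM can cause two-step blocks that won't release, so adding stock would make matters worse.

Look for long stretches below baseline in the unprocessed recording. Then restart at 25 nM or lower and about 160 mV, which shortens the stays. Repeat your 50 nM MC-LR at that voltage for comparison. Once each dip has one level and recovers fully, less than one event per second is fine.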